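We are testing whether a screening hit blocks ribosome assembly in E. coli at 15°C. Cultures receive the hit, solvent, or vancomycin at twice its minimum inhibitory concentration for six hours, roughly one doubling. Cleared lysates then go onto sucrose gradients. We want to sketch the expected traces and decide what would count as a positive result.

Allow for an extra peak near 40S in the vancomycin trace, alongside 30S, 50S and 70S. Gradients sort particles by sedimentation, whatever their origin. Prolonged cold vancomycin exposure can yield material, possibly through lysis, that sediments where 50S precursors do. Evidence is limited, so check your own control.

Since position cannot identify a precursor, test what follows from being one. Precursors are newly made, so look for labeled uridine in the peak within minutes of dosing. They are unfinished, so look for immature rRNA and assembly factors. Productive ones mature, so wash out the drug and chase their label into ribosomes.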